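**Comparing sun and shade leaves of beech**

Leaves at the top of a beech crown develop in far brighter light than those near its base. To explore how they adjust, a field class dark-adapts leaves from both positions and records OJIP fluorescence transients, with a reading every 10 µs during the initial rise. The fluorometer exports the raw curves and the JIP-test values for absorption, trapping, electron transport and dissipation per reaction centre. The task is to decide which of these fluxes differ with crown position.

The exported fluxes assume independent photosystem II units. Connected units share excitation, flattening the early rise and lowering the estimates. Because growth light alters connectivity, differences between leaves can be spurious or reversed.

For each trace, read fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and the maximum (Fm), then calculate:

- VJ = (FJ − F50)/(Fm − F50)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]

Multiply that trace's four fluxes by 1 + C. Test and report both versions, treating corrected values as model estimates because the curvature's cause remains debated.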